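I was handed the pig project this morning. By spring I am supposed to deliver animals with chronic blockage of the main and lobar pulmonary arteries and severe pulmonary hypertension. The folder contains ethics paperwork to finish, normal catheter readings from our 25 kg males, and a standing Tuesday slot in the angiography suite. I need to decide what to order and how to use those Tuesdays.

I need something that stays central. Clot would lyse, and beads or snippets would drift outward, so I'll order just sterile size 0 silk and cut 15 cm lengths. Each gets its own saline flush, about 15–30 per visit. Three Tuesdays cover left, right, left, with the right cranial lobe untouched. My cutoffs are mean pulmonary pressures above 40, 45, then 50 mmHg, earlier if circulation falters or the side occludes. I'm expecting about 50 four weeks afterward, but the evidence is slim, so I'll recatheterize pilot animals first.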